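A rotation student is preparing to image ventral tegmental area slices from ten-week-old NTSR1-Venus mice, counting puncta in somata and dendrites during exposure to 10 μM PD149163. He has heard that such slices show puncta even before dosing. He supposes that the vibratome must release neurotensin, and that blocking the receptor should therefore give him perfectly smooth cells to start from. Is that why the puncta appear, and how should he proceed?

Question 1. Does released neurotensin explain the early puncta?

It might, but the cause has not been settled. Other consequences of cutting, or the receptor's normal clusters and internal stores, could also produce them. What he can count on is seeing receptor both at the surface and in puncta before he adds agonist.

Question 2. Will an antagonist give him smooth cells?

No. Puncta remain in slices held in SR48692, so he must count them in each slice beforehand and measure the response from there. PD149163 at 10 μM still generates new puncta in cell bodies and processes, exceeding untreated and antagonist-only controls in around 30 minutes.

Question 3. Which recovery should he use?

He should start with 1 μM SR48692, removing it only when he takes the baseline stack. Since it is not known to outperform standard recovery, he should also stimulate normally recovered slices from those mice and count both sets blind. A dependably stronger response, or fewer initial puncta with an undiminished and undelayed response, means keeping the antagonist. Anything else means dropping it.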